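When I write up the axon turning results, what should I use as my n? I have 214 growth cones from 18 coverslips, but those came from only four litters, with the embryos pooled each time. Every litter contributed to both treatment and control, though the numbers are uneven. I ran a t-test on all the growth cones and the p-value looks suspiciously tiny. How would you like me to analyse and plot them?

Your n is four, because each pooled litter is one independent preparation. Growth cones from the same preparation tend to resemble each other, so treating all 214 as independent can make the p-value far too small.

1. Average the turning angles for each coverslip, keeping the sign consistent relative to the gradient, then average the coverslips to get one treatment and one control value per litter.
2. Run a two-tailed paired t-test on those four pairs. Pairing removes baseline differences between litters, and uneven cell counts are fine. Skip the Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs.
3. Report the mean difference, its 95% confidence interval and the exact p-value.
4. Plot individual growth cones as faint dots coloured by litter, with large symbols for litter means and lines joining each pair. The legend can read "n = 4 independent preparations (18 coverslips, 214 growth cones)", with counts for each condition.

If some coverslips hold only a few growth cones, a mixed model weights them better. Use treatment as a fixed effect, with litter, litter by treatment and coverslip as random effects, and Kenward-Roger degrees of freedom.

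Should all four litters agree but the interval remain wide, use these data to plan a confirmatory set, fixing the number of litters beforehand.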